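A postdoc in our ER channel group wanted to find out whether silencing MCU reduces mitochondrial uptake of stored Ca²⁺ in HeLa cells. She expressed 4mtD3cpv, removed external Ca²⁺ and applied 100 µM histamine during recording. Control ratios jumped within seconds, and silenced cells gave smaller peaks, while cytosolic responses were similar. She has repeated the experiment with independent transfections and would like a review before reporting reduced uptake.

Reading the 4mtD3cpv ratio is the standard approach, and its weakness is that tiny matrix rises from slow ER leaks can go unseen, making mito-R-GECO1 preferable for those. Histamine, however, triggers a large, rapid release through IP₃ receptors, so that weakness does not apply here. She should keep her sensor, calculate each peak's change relative to the baseline ratio after background subtraction, and compare the averages from each transfection. With cytosolic responses matched, the smaller peaks support her conclusion that mitochondrial uptake is reduced.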